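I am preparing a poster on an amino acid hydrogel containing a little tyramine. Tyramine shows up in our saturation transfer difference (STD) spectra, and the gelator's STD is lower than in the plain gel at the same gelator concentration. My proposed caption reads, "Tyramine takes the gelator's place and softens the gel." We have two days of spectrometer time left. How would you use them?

Use them to test that caption. Fibres are not limited to a set number of sites, so tyramine may be assembling alongside the gelator. Reduced gelator STD is compatible with higher, lower or unaltered stiffness.

On the first day, quantify dissolved gelator in both gels by fully relaxed proton NMR. On the second, seek rigid tyramine in the wet sample using carbon-13 cross-polarisation magic angle spinning. Broad tyramine peaks and a smaller dissolved gelator pool would make stiffening plausible, whereas a larger pool would favour softening. Measure the modulus before printing either claim.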